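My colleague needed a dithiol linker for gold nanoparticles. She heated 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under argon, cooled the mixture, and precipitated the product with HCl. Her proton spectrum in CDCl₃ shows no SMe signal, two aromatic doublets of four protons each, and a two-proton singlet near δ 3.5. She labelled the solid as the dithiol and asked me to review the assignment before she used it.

Most chemists would begin by checking that the methyl signal has gone and that an SH signal of the right size has replaced it. Here that is the correct approach.

There is a case in which these conditions call for more suspicion. When the methylthio groups occupy the 2 and 2′ positions of a biaryl, hot thiolate can expel one sulfur and leave the other bridging the rings as a dibenzothiophene. That product is also symmetric and lacks SMe, so it can pass for the expected material until the sulfurs are counted by accurate mass. The evidence for that reaction is narrow, and it gives no reason to expect sulfur loss from other arrangements. Her groups are at 4 and 4′, on opposite ends of the molecule, where neither sulfur can bridge the rings. I therefore reviewed the work as an ordinary demethylation.

First, I checked near δ 2.5 for remaining SMe, which would reveal starting material or a product deprotected at only one end. Her spectrum has none.

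Second, I read the aromatic region. Two doublets of equal area fit a biphenyl with equivalent para-substituted rings.

Third, I compared the singlet with the aromatic signals. Its position suits an aryl thiol, and the ratio of two protons to eight accounts for both ends. Substantial air oxidation would lower that ratio by joining molecules through disulfide bonds. If she ever doubts the singlet, a shake with D₂O should make it fade.

Finally, I suggested the usual housekeeping. She should check that the sample dissolves completely, because insoluble disulfide oligomers would escape a solution spectrum. She should then dry it, calculate the yield using 218.3 g/mol, and store it cold under argon.

Her assignment as biphenyl-4,4′-dithiol stands, and she can go ahead with the nanoparticles.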